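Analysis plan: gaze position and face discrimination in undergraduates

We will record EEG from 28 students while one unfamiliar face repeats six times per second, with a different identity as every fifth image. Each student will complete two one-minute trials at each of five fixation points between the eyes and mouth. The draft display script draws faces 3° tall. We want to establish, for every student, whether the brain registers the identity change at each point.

Enlarge the faces to at least 6.7° before recording, since individual detection levels off near that height. At 3°, the identity response is so weak that two minutes per point would leave only about one student in seven significant at all five. Nor can small faces be counted on to remove fixation differences.

We will require z > 1.64 against neighboring frequency bins for the summed occipitotemporal identity harmonics, and check detection before comparing points. If sessions allow only one point, we will use just below the nasion, a reasonable though tentative compromise.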